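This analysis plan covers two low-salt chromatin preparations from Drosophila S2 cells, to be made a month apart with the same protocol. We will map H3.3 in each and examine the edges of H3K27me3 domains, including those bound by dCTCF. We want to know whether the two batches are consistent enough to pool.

We will compare the H3.3 profiles directly. Both batches will be processed identically, aligned on the same boundaries and checked for agreement in peak position, height and shape.

A boundary H3.3 peak can mislead when it is read as faster nucleosome turnover. At dCTCF-bound boundaries and several other classes in S2 cells, average low-salt H3.3 peaks where metabolic labeling of new histones dips. Our question concerns only whether the H3.3 measurement repeats, so it requires no labeling experiment. If the profiles agree, we will pool the batches.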